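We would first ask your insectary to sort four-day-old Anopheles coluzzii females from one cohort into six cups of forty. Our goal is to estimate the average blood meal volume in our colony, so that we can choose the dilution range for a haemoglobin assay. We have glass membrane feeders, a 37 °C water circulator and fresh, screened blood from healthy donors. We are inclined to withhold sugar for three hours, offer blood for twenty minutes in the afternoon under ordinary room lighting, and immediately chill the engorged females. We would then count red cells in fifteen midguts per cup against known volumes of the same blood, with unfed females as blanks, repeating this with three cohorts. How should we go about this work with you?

Blood in a mosquito's midgut is not quite the same as the blood in your standards. Anopheles females expel fluid while feeding and retain most of the red cells, so a count can imply more blood than the gut physically holds. That would matter if you needed gut volume. Your dilution range, however, depends on retained haemoglobin, which travels with the red cells. The equivalent volume of whole blood is therefore just the quantity you want, and using the same blood for standards accounts for the donor's haematocrit.

Digestion could lower the count by destroying cells that remain intact in the standards. But it takes many hours, whereas your females will be chilled within about twenty minutes of starting to feed, so losses should be small. With roughly five million red cells per microlitre, even a small meal gives plenty to count, and unfed females will reveal any contribution from gut debris.

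Cells can also settle in a feeder, making the blood at the membrane richer than the reference. Over twenty minutes that should be a modest effect beside the twofold or larger steps of a typical dilution series, and any extra cells swallowed represent haemoglobin that your assay would also see.

Afternoon light and a short sugar fast might reduce feeding in a species that naturally bites at night. Still, established colonies commonly accept warm blood by day, and you need only fifteen of forty females, or about 38 percent, to engorge. Selecting engorged females excludes partial meals, but it suits an assay of fed mosquitoes. Ninety midguts per cohort, repeated three times, should capture both the average and the spread well enough.

I see no reason to change the design, and I am fairly sure it will give you a usable dilution range. I cannot sort or supply mosquitoes myself, so arrange the six cups per cohort with the insectary staff and proceed as you have described.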